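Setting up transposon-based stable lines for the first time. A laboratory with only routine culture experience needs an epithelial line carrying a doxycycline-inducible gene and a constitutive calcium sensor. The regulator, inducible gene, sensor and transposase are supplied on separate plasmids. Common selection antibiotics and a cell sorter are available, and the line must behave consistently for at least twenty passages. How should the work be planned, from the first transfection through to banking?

Build the line in two rounds, regulator and sensor first, so that you also get a matched parental control. Allow about three months. Check that all three cargo plasmids have ends matching the transposase and can be selected independently. Test for mycoplasma and run kill curves, typically 0.5 to 5 µg/mL puromycin, 2 to 15 µg/mL blasticidin or 200 to 1,000 µg/mL G418.

Transfect early-passage cells in six-well plates with about 2 µg total DNA, at roughly 4:1 transposon to transposase, including a control without transposase. Electroporate if lipid transfection is poor. Begin selection at 48 to 72 hours and continue until the control dies. After two weeks, sort for moderate sensor expression, since high levels buffer calcium. Freeze this pool, then add the inducible gene using tetracycline-free serum. Remobilization can change existing insertions, so recheck the sensor afterward.

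For twenty-passage consistency, sort single cells into conditioned medium and screen 12 to 24 clones for leak, induction with 10 to 1,000 ng/mL doxycycline, calcium responses to ATP or ionomycin, and epithelial morphology. Keep three. A sorted pool is better if cloning alters the phenotype, although it can drift.

Bank about ten master vials per clone and a working bank, after authentication and another mycoplasma test. Maintain selection, and retest one thawed culture every five passages through twenty.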